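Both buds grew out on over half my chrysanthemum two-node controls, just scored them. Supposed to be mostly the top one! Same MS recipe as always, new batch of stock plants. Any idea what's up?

The new stock plants are my first suspect, most likely because they are more vigorous. Young, well-fed plants in good light have less inhibited buds, and the lower one can get going before the top one establishes dominance. Recent pinching has a similar effect, as does recent growth on cytokinin if they came from tissue culture. Grow them on for three or four weeks under your old conditions, or give in vitro stocks a passage or two without hormones, then cut only from shoots with intact tips.

Next is a change in the explants themselves. On plants with a different growth habit, your usual cut can give you buds of a different age, or a lower bud that has already started. Count nodes from the apex, match stem thickness and internode length to your earlier runs, and reject any with swollen buds. Also check the cultivar with the supplier and ask about growth regulators, since chrysanthemums vary a lot in branching and are often treated before sale. Treated plants need to put on fresh, normal growth before you use them.

A medium or cabinet slip is less likely, but worth checking if you also opened new MS, remade a stock or moved shelves. Extra sucrose, stray cytokinin or brighter light can all help the second bud.

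Before throwing this batch out, measure both shoots and sort the results by mother plant if you can. A long top shoot with a short, stalled lower one means dominance is still there, so remeasure in three days. Two similar, growing shoots mean competition really is weaker, and I would compare this run's treatments only with their own controls.

The quickest test is about 20 explants each from old and new stock on one batch of medium. If only the new ones misbehave, it's the plants, and if both do, look at the medium and cabinet. If the old stock is gone, compare upper, middle and lower node pairs from the new plants and use whichever restores top bud dominance.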